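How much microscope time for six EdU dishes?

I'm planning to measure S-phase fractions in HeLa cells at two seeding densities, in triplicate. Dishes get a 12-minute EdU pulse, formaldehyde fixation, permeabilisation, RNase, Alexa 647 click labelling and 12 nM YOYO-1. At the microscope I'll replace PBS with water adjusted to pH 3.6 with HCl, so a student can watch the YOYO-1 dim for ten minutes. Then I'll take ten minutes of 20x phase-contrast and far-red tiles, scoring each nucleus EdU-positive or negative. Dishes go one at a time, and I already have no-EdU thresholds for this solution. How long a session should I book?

Your fixed cost is twenty minutes per dish, so two hours for six. What could stretch that is anything in the acid step that forces you to wait, restain or repeat the tiles.

The obvious worry is that whatever dims the YOYO-1 also takes away your EdU signal. YOYO-1 is bound noncovalently and is bright only while held in DNA, so its fluorescence is sensitive to changes in binding and surroundings. Alexa 647 is attached covalently through a triazole, and its fluorescence depends little on pH around this range. Your solution is only about a quarter of a millimolar in HCl, and twenty minutes at room temperature is far too mild to strip labelled DNA from fixed nuclei. Blue illumination of YOYO-1 can nick DNA, but crosslinked chromatin should stay put, and only the watched field gets much light.

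Next is whether you can still count the negatives once the green has faded. You're collecting phase contrast, and flat, adherent HeLa nuclei are normally recognisable at 20x, so your denominator doesn't rely on YOYO-1. The cells are fixed and permeabilised, so water won't burst them either. A twelve-minute pulse normally gives a clear positive population, and a modest brightness shift matters little for yes-or-no scoring when your thresholds come from the same solution.

The water is essentially unbuffered, so leftover PBS could raise its pH and make the dimming vary between dishes. That would alter what the student sees, but it shouldn't change which nuclei carry the click label. Since you exchange the liquid one dish at a time, the last dish also gets no more acid exposure than the first, and the two densities remain comparable.

I'd book three hours. That covers two hours of watching and tiling, about five minutes per dish for exchanging liquid and focusing, and half an hour for startup and saving files. I'm fairly confident you'll finish with a little time to spare, running it just as you describe.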